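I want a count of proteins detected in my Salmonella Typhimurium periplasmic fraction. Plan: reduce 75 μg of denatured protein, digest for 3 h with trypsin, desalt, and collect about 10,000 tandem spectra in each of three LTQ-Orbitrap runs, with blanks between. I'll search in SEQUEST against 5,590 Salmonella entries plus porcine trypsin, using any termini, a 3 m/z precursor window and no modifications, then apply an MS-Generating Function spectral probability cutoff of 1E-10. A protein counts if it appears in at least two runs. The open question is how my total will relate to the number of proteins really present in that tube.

Could the permissive search inflate the count? A 1E-10 cutoff against roughly two million residues implies a few to a few tens of chance matches across 30,000 spectra. Requiring the same protein in two runs removes most of these, and a decoy search can estimate the remainder.

Losses are much larger. Data-dependent sampling favours abundant peptides, so scarce proteins, including trace cytoplasmic contaminants, are often missed or seen only once. Small proteins yield few usable peptides, and modified peptides go unmatched. My total will therefore be a reliable count of reproducibly detected proteins, probably a few hundred, and will fall well below the number really present in the tube.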